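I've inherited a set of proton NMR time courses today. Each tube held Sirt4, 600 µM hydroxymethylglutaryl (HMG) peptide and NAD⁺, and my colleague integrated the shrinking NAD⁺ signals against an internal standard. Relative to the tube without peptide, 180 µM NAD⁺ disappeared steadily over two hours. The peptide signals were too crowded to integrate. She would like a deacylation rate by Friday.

What do these integrals actually count? They count NAD⁺ cleavage, which comes before acyl removal. HMG peptide also drives Sirt4 to hydrolyze NAD⁺ without finishing the job, so watching the cofactor vanish by NMR has the same weakness as watching nicotinamide appear on a plate. The reference tube is no protection, since the extra consumption needs peptide.

Straight division gives 1.5 µM per minute. If roughly 40% is productive, deacylation is nearer 0.6 µM per minute, or about 70 µM product overall. I'll call that provisional, because the fraction is poorly established and could shift with our sequence or buffer.

To pin it down, I'll repeat one tube and its blank, withdrawing samples at the first and last spectra into equal volumes of 0.5% trifluoroacetic acid. LC-MS with standards will give both peptide forms, and the loss of one should equal the gain of the other. Then f is product formed divided by net NAD⁺ consumed. If a midpoint sample gives the same f, I'll send her f × 1.5 µM per minute.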